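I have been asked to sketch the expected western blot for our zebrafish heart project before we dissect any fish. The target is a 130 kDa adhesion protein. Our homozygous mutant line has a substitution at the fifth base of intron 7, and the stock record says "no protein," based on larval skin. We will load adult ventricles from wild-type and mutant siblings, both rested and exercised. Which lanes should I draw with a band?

My first thought is to leave both mutant lanes empty, but that would carry a result from skin over to heart. All the coding exons are still there, and the change lies beyond the two nearly invariant donor bases. Heart cells might splice some transcripts correctly. I will therefore draw a band in all four lanes, possibly fainter in the rested and exercised mutants.

Could size reveal a skipped exon? Exon 7 has 24 codons, so at 0.11 kDa each an in-frame skip removes under 3 kDa. I probably could not resolve that, and our C-terminal epitope would survive.

This is only a prediction, since some splice alleles really are null. What I need most is ventricle from a validated deletion line, run on the same membrane as the other two genotypes under both conditions. A band shared by wild type and our mutant but missing from the deletion is residual protein. A band in all three suggests cross-reactivity. Until I have that blot, I will not label these hearts protein-free.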